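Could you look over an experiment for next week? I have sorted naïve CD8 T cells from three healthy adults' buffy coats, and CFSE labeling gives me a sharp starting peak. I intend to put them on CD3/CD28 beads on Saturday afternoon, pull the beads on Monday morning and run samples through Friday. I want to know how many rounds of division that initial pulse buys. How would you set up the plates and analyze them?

Activated T cells make IL-2 in amounts that vary with donor and crowding, and they die when deprived of it. Plain medium therefore gives you an uncontrolled signal, while simply neutralizing it leaves Thursday's and Friday's estimates resting on very few cells. The solution is to block both IL-2 and CD25, then put some IL-2 back. Although the dose below is about threefold more than the antibodies can neutralize, it keeps cells alive with essentially no extension of division. Signaling through the receptor's beta and gamma chains might explain this, but that is unproven.

On Saturday, start your labeled cells with one bead each and 100 U/mL IL-2.

On Monday, at 42 hours, remove the beads, wash twice and count a sample as your baseline. Give your main wells complete medium containing 31.6 U/mL recombinant human IL-2, 1 µg/mL basiliximab and 5 µg/mL of the anti-IL-2 clone MQ1-17H12. Beside them, plate wells with just the two antibodies and wells with just medium. The latter show what the cells' own IL-2 does.

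From Tuesday to Friday, harvest daily with counting beads and a viability stain to get N_i, the absolute live count in generation i. Correct for doubling with C_i = N_i/2^i. Comparing ΣC_i with Monday's value tells you about survival. The mean division number is Σ(i × C_i)/ΣC_i, and its peak in the main wells answers your question.

Treat this first run as a pilot, since only one laboratory's experience underlies the doses. You want larger late cohorts than with antibodies alone, the same mean division number while both remain countable, and a comparable drop in Myc. If the supplemented cells divide further, cut the IL-2. Validate again before switching antibodies, stimulating more weakly or trying memory cells.

Finally, don't judge your donors' survival from the main wells alone. If they differ only in medium, check secreted IL-2 and surface CD25 first.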